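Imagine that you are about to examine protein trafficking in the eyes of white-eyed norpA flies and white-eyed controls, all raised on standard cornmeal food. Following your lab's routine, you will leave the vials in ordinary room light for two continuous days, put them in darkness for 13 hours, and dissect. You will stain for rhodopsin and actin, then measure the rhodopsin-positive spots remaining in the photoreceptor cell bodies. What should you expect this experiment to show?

You can expect this routine to be able to reveal rhodopsin retention, which would appear as more rhodopsin left in mutant cell bodies than in control cell bodies after the dark period.

Some of you may be uneasy about the lamps, so let's recall when that worry applies. In white-eyed flies with a mild crumbs allele, the early increase in Arl8 cluster size and brightness shows under 12-hour days of 2,100–2,500 lux with dark nights. Constant darkness erases the difference. Constant bright light erases it as well, because the controls make clusters of their own. Dim days may hide it, although the evidence there is anecdotal.

Now look at what we are measuring today. It is rhodopsin retention in norpA, and room light is enough for that readout. The same two days of light and 13 hours of darkness can reveal retention in white-eyed car and lt mutants too. There is no reason to import the crumbs settings, and extra light isn't automatically harmless. Some white-eyed mutants are damaged within four to ten days at 1,200–2,000 lux, even with dark nights.

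So here is what you do. First, put age-matched mutants and controls side by side on their normal food, and make sure nobody switches the room lights off during the two days. Second, move both groups into complete darkness for 13 hours. Third, dissect and fix them in parallel, and stain for rhodopsin and actin. Fourth, image them with identical settings, using actin to locate the rhabdomeres and confirm that they are intact, so that you don't confuse degeneration with a trafficking change. Finally, score the cell-body signal blind to genotype. Each fly is one replicate, however many spots it contains.

The routine suits the question, so run it in room light as planned.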